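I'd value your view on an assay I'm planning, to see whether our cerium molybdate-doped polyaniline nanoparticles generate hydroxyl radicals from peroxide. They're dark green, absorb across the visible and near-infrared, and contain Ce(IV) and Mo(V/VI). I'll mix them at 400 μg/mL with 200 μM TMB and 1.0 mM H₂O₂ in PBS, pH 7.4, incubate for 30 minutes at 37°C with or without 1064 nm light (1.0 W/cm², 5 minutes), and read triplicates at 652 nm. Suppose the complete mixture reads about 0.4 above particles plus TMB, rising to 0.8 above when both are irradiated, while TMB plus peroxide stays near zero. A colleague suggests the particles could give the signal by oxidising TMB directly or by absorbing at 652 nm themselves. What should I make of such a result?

I'll start with what the subtraction removes. The particles will certainly absorb at 652 nm, and Ce(IV) could oxidise TMB, but both also happen in the particles plus TMB mixture. The 0.4 is on top of that, and the 0.8 is on top of its irradiated counterpart. Peroxide alone does almost nothing to TMB, so the extra signal needs particles and peroxide together.

For the colleague's explanation to survive, peroxide would have to darken the particles themselves by 0.4 to 0.8. It could alter the polyaniline, but it should tend to bleach the blue Mo(V) contribution, and cerium and molybdenum peroxo complexes absorb mainly at much shorter wavelengths. I think that much darkening is unlikely. Particles plus peroxide without TMB would check it easily, and with a suspension this dark I'd make sure the raw readings are within the instrument's linear range.

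Then I ask what the oxidant is. Hydroxyl radicals are plausible with these redox-active metals, but surface-bound peroxo species can also oxidise TMB, and the colour would be the same. That limits how specifically I can name the mechanism. Similarly, an absorber under this laser will warm the sample, which could account for the faster reaction without any separate photochemistry.

I would read the result as real, peroxide-dependent TMB oxidation by the particles, with about twice the net signal after irradiation. Direct oxidation and particle absorbance are already covered by the matched controls and don't explain it. I'd report peroxidase-like activity enhanced by 1064 nm light, consistent with hydroxyl radical generation, and use spin trapping or terephthalate hydroxylation before naming that radical definitively. A dark sample taken through the same temperature rise would show whether heating explains the enhancement.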